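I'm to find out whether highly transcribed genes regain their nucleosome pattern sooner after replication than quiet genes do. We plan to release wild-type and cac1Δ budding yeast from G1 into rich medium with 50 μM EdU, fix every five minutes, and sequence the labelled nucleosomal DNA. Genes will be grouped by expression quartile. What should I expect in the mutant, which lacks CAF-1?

Before predicting anything, I notice that the cells must build DNA from our label throughout the period I'm timing. Something supplied to reveal a living process can also change its pace. Calcium imagers meet this when they load a light-sensitive calcium carrier through an attached pipette: the signal can spread more slowly, probably because fresh carrier keeps mopping it up.

My continuously supplied reagent is EdU, and the process at risk is replication. As it happens, this dose suits wild type but can trigger the checkpoint and badly obstruct S phase in cac1Δ, for reasons unknown. So I should expect a lagging mutant, even though its unlabelled timing is roughly normal. Any difference between gene classes would describe stressed cells, and I might wrongly credit it to CAF-1 loss alone. Harvesting later would leave the stress in place.

I'll propose an isotope shift for both strains instead. I'll grow them in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy, arrest for 90 minutes, hold the arrest for 60 more in light medium, and release without EdU. CsCl gradients will separate the replicated, heavy-light MNase fragments. Before comparing quartiles, I'll confirm that early reads peak at origins and spread similarly in both strains.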